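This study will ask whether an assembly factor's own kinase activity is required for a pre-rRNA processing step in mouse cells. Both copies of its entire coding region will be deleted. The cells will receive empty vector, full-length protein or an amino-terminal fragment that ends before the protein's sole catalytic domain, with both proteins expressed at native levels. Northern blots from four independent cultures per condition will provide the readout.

Rationale. Rescue can mislead when it relies on an active-site substitution, because the altered enzyme may still split one ATP and retain the products, unnoticed by ordinary ATPase assays. Here the fragment has no catalytic domain, and the cells have no endogenous copy. The factor cannot split even one ATP in that condition, so standard complementation analysis answers the question.

Step 1. Confirm the deletion by genotyping and immunoblotting. Verify both constructs by sequencing, and check their abundance against parental cells with an antibody to the shared amino-terminal region.

Step 2. Before collecting data, specify how close to the full-length value the fragment must come to count as complete rescue.

Step 3. Harvest cultures at matched density and extract RNA in batches containing all three conditions. Exclude degraded samples by criteria fixed in advance.

Step 4. Quantify precursor and mature rRNA within the detector's linear range, with sample identities concealed. Subtract background and calculate the log ratio of precursor to mature rRNA for each culture.

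Step 5. Establish that full-length protein lowers this ratio relative to empty vector. Without that difference, there is no defect against which to judge rescue.

Step 6. Calculate fractional rescue from the group means as (empty vector − fragment)/(empty vector − full length). Report its confidence interval and show every culture, treating cultures as the independent replicates.

Decision. Failure to rescue will not establish a need for catalysis, since removing a domain can also disturb folding, localisation or binding. Partial rescue will show that some of the factor's contribution survives without its catalysis. If the fragment meets the criterion for complete rescue, we will conclude that the factor's kinase activity is dispensable for this processing step in these cells.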